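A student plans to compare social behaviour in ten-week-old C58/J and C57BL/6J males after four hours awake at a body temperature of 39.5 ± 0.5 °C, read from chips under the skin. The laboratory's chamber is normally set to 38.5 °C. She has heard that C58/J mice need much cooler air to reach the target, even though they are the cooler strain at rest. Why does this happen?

**1. How large is the difference, and what explains it?**

C58/J males reach 39.5 °C in air at 33.5 °C, about 5 °C below the setting C57BL/6J males need. They are hyperactive, so heat from movement is a candidate explanation, although weaker heat loss or higher metabolic heat production unrelated to activity could also account for it.

**2. Does their lower resting temperature give them a safety margin?**

No. They do start cooler, but a chamber at 38.5 °C can take them past 40 °C. She needs readings taken during heating to judge a setting.

**3. What should she do before the behavioural experiment?**

She should agree a removal temperature with her veterinarian and monitor two or three C58/J males beside C57BL/6J males at 33.5 °C. She should raise a strain's setting only if its mice level off below target, then confirm that each animal stays in range for four hours. She should plan on separate sessions, starting with 33.5 °C for C58/J and keeping 38.5 °C for C57BL/6J, and report both air and body temperatures.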